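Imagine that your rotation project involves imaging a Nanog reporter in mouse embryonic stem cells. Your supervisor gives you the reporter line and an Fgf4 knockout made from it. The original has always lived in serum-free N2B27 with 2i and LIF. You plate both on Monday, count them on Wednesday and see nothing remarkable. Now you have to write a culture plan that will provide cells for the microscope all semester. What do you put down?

Most people prescribe identical medium, reasoning that FGF4 cannot matter once MEK is inhibited. The trouble is that these knockouts can become very sluggish during long serum-free culture, and Wednesday's count cannot tell you that.

Write this instead. The knockout lives on fibronectin, in 2i and LIF with ten percent fetal bovine serum. At least a day before imaging, the serum comes out, because you want to watch the cells' own signaling.

We don't know the mechanism, and the observation comes from a single lab, so track your growth right through the semester.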